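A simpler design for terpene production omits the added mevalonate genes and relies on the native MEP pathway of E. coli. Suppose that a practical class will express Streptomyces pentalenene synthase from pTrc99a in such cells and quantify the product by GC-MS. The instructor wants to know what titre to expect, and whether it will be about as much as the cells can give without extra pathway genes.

Expect a low titre that can still be improved. Even on native precursor supply, pentalenene and epi-isozizaene synthases give more from a T7 package than from pTrc99a, although titres remain a few mg/L or less. With an added lacUV5 mevalonate pathway, the advantage is about threefold. Not every enzyme benefits, as chamomile α-isocomene synthase gains little with either supply. The instructor should place the gene in pBbE7a, use a host with T7 polymerase such as DH1(DE3), run trc in that host as a control, and keep T7 if it yields more.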